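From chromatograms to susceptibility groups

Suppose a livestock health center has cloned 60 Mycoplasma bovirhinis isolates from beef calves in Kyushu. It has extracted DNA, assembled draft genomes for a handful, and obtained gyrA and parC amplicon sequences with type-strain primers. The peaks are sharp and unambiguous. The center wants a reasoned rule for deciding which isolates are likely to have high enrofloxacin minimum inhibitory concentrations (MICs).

Fluoroquinolones act on gyrase and topoisomerase IV, and high MICs generally accompany changes in both. GyrA substitutions are nearly universal in Japanese M. bovirhinis, so most of the information lies in the second target.

A chromatogram, however, reports only templates that the primers bind. Most of these isolates can be expected to carry parC′, encoding a protein about 76% identical to ParC, usually alongside the ordinary gene. If only parC′ is mutated, type-strain primers copy the unchanged gene and yield sharp wild-type peaks. Roughly half the mutants can disappear this way. The rule must therefore cover both genes:

Low susceptibility = GyrA Ser83 changed AND (ParC Ser80 changed OR ParC′ Ser80 changed).

Higher susceptibility requires every homolog present to be wild type. Remaining combinations require measured MICs.

Evaluating this rule first requires a gene inventory. Search the field assemblies with ParC by tblastn under genetic code 4, distinguish divergent hits from GyrA, and expect at least 95% identity within each type. If parC′ is missing, sequence the genome of a high-MIC isolate whose parC is wild type or will not amplify.

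Each term then needs its own reaction. Design three 450–550 bp products covering GyrA codons 70–90 and codons 67–87 of each homolog, in Escherichia coli numbering. Because the core is conserved, primer 3′ ends must sit on flanking differences. Confirm specificity by sequencing products from a dual carrier.

All terms must describe one strain, so run all three reactions on every cloned culture. Mixtures can merge genotypes or contribute M. verecundum products to the parC′ reaction. With sound controls, one homolog may be absent, but failure of both voids the result.

Finally, the parC′ term rests on association within one country, without functional proof. Measure MICs for a subset including parC′-only mutants and predicted susceptible isolates, allowing overlap around 2–4 µg/mL on agar. Unexplained high values should prompt another search for copies. The output is an MIC group, with no established clinical breakpoint or promise of cure.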